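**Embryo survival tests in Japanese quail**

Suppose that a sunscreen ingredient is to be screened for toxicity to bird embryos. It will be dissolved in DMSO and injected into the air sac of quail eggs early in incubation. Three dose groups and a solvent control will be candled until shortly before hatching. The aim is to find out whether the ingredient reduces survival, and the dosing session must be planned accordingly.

A count of dead embryos includes those killed by handling as well as those killed by the chemical. In chickens, bench experience shows that early embryos given DMSO through the air sac die more often when the egg remains upright afterwards, even for a few minutes. Injecting a full tray before moving it creates that delay, and unequal delays can make a harmless substance look toxic.

Whether quail respond alike has not been established, so borrow the precaution that has served well in chickens.

1. Incubate the eggs horizontally, with turning.
2. Prepare melted paraffin wax and a rack that holds them on their sides.
3. Raise one egg blunt end up and deposit a volume suited to quail on the inner shell membrane.
4. Seal it and lay it down immediately, before picking up another.
5. Resume horizontal incubation with turning.

Include uninjected eggs to show the background loss in your quail stock, and take every injected egg, solvent controls included, through the same uninterrupted sequence.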